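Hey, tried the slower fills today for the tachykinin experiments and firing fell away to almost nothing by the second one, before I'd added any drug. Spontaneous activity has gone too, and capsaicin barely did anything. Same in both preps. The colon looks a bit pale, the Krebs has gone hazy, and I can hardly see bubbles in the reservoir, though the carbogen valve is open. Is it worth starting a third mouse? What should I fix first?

Hold off on the third mouse. Your carbogen has probably failed, leaving the tissue hypoxic and the Krebs alkaline enough to precipitate calcium. The slower fills are unlikely to be responsible.

1. Check cylinder pressure, then the regulator, tubing and bubbling stone. If the tube bubbles in water without the stone, replace the stone.
2. Measure the hazy Krebs's pH. Around 7.8 or higher supports gas failure, while a normal pH suggests a mixing error or contamination.
3. Discard it and flush the lines with dilute acid, then plenty of water. Make fresh Krebs, gassing for 20 minutes before adding calcium.
4. Confirm normal bath flow and temperature.

Go ahead today if it stays clear at pH 7.4 for 30 minutes, and get three reproducible fills before adding drug. Exclude both earlier preps.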